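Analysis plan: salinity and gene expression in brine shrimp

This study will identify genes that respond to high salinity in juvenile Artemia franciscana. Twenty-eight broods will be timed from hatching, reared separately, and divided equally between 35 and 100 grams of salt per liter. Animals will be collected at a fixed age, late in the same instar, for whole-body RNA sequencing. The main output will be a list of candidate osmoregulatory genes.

Rationale. Animals matched for age and instar may still differ in their nearness to molting. Should salt slow that progress, an unadjusted contrast would label molt genes as salt-responsive, regardless of sample size. The primary comparison will therefore be between broods at a matching, measured molt phase.

Sampling. Every brood will supply one library from a similar number of siblings. Broods will never be combined, and spares will be sequenced to offset losses from matching.

Markers. Phase will be read from the orthologs of chitin synthase 1 (kkv) and neverland1 (nvd1). Their use rests on limited evidence in Daphnia, so we will first check that both rise toward premolt in Artemia collected at known intervals after an observed molt.

Matching. Marker levels will be displayed on a principal component plot of approximately 500 highly variable genes. Clusters that differ in both markers will define sub-stages, which will be cross-tabulated with salinity. Only sub-stages replicated at both salinities will be tested, and all imbalances and exclusions will be reported. If there is no split, no broods will be excluded for phase.

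Model. The phase score will be the first principal component of the variance-stabilized marker counts. If further stages are sampled, the score will be regressed on stage and replaced by its residuals. Within each matched group, a likelihood-ratio test will compare the negative binomial models `~ phase + salinity` and `~ phase`.

Checks. If scores do not overlap between salinities, we will report that the effects cannot be distinguished. Fold changes will be shown before and after adjustment. Cuticle and protease genes will be reviewed and retained, since they may respond to both influences.

Secondary analyses. Because adjustment removes effects that operate through delayed molting, phase will also be analyzed as an outcome. Resources permitting, we will add a postmolt collection, when broods may be more uniform.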